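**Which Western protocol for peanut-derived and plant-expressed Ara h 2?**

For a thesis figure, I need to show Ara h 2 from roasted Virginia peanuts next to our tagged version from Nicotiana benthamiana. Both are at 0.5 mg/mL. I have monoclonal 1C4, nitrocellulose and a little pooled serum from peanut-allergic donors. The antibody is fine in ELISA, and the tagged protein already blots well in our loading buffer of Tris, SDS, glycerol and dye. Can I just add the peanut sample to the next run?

**Best answer**

Add DTT first. In your present buffer, 1C4 may give no band at all for the roasted peanut sample, even with plenty loaded. Folded recombinant Ara h 2 is recognized whether reduced or not, so your earlier blots cannot vouch for the natural protein. A working ELISA and a wish to protect the disulfides are not grounds for skipping reduction either.

Here is how to get the figure and check the effect yourself.

1. Mix a 4× stock of 200 mM Tris (pH 6.8), 4% SDS, 40% glycerol, a trace of bromophenol blue and 300 mM DTT, plus a matching DTT-free stock.
2. Prepare each protein in each stock. Combining 15 µL of sample with 5 µL of buffer covers three gels and gives 75 mM DTT in the reduced tubes.
3. Hold the tubes at 95 °C for 10 minutes. Load about 5.3 µL, or 2 µg, per lane, with a gap between the reduced and non-reduced sets.
4. Put the first gel in Coomassie to confirm loading.
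5. Transfer the second, block, and incubate with 1C4 at 1:1,000. Follow with alkaline phosphatase anti-mouse at 1:5,000 and develop in BCIP/NBT.
6. Blot the third and use your serum pool at 1:10, then anti-IgE. Because the pool binds multiple epitopes, the buffer affects it less.

Look for two natural isoforms around 16–18 kDa and the tagged protein a little higher. Seeing that pair with 1C4 only after reduction still supports identity, so use that condition for the figure. A lane that is blank with 1C4 but positive with Coomassie and IgE suggests a recognition failure and does not demonstrate loss or misfolding. Don't claim relative amounts from the darkness of the 1C4 bands.

The evidence is qualitative and limited to this antibody and roasted material. The cause is unknown, so avoid blaming roasting or assuming that your ELISA is affected.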